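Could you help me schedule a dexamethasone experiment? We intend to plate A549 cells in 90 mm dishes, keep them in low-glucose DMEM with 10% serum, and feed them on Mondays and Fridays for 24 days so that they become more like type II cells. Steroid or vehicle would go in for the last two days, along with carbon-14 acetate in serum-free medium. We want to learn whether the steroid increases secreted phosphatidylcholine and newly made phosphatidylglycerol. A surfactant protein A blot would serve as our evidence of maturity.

Bring the harvest forward from day 24 to day 7. In unsplit A549 monolayers kept this way, phosphatidylcholine secretion and ABCA3 transcripts are highest at about one week. Phosphatidylglycerol synthesis dwindles with age, especially after day 10, so at your proposed harvest there would be very little to measure.

The blot would not warn you. Surfactant protein A returns to its one-week level by about day 25, while proliferation markers fall and sterol esters build up. All this suggests maturity, yet more than a third of the cells are already dead or dying by day 15.

Here is the schedule I would use.

1. On day 0, seed 200,000 cells per dish with 10% serum. Keep your low-glucose DMEM, which supports more labelled lipid secretion than Ham's F-12. For each treatment, add a well at the same density per area that will receive no isotope.
2. Feed on day 3.
3. On day 5, rinse and add serum-free DMEM containing 0.5 µCi/mL carbon-14 acetate, with dexamethasone or vehicle. Treat the extra wells identically, leaving out the label.
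4. On day 7, collect the medium and spin out any floating cells. Harvest the monolayer and reserve a measured portion for a protein assay.
5. Extract lipids from medium and cells, and separate them by thin-layer chromatography. Count phosphatidylcholine from the medium and phosphatidylglycerol from the cells, expressing each per milligram of cell protein.
6. That same day, stain the unlabelled wells with annexin V and propidium iodide. Dying cells can release membrane phosphatidylcholine, which you could otherwise mistake for a secretory response.

If you want an earlier phosphatidylglycerol point, label another set on day 2 and collect it on day 4. For the main comparison, seed on a Friday, feed on Monday, label on Wednesday and harvest that Friday.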